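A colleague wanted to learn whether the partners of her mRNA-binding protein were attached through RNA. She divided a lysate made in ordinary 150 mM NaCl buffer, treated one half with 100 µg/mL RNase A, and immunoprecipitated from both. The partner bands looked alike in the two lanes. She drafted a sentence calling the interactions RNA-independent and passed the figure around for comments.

Her sentence assumes that the enzyme reached the RNA. Even that generous dose can fail in ordinary buffer, seemingly because compact ribonucleoprotein particles keep their RNA covered. Nobody knows how widespread this is, but she can test for it with six tubes.

She should set up pairs at 150, 450 and 600 mM NaCl, and only then add the same RNase dose to one tube in each. The untreated tubes are essential, since salt can break protein contacts by itself. Incubations and washes should match, and she should confirm RNA loss at each concentration.

Over roughly four independent runs, she should compute (partner/bait with RNase)/(partner/bait without RNase) within each pair, relying on the highest salt that spares the untreated interaction. A decline confined to high salt would reverse her conclusion, revealing a sheltered RNA bridge. Loss from both tubes would call for an intermediate concentration. A steady value near one, ideally while another partner departs, would justify "probably protein-mediated", although it would not justify "direct". The sentence should wait for those blots.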